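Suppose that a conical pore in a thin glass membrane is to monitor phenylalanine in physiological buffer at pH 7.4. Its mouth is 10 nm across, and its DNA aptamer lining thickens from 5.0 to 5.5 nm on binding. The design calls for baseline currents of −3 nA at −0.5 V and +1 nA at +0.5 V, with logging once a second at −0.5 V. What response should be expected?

Begin by asking how many properties change when the lining moves. If a single structural change alters two quantities that both control a measurement, neither predicts the result alone. Their signs must be worked out separately for each operating condition.

The first quantity is charge density. The same charge occupies a thicker layer, so its density falls to 5.0/5.5, or about 91%, of the starting value. The pore rectifies less, and the two current magnitudes move towards each other.

The second is ion permeability, which probably increases as the layer opens up. This would raise both magnitudes, although its size rests on a modelling assumption.

The 3 nA current is thus pulled down by one effect and up by the other. Expect the log to show little trend, which could be mistaken for an absence of phenylalanine.

The 1 nA current is raised by both effects, so the sensor should be read on this low-current branch. Aptamer-coated pipettes can change by around 10% there, but neither that size nor the completeness of the cancellation is assured for another pore and aptamer. Record full sweeps across the standards and compare the polarities. If the positive current climbs while the negative one barely moves, transfer the logging to +0.5 V and calibrate the fractional increase.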